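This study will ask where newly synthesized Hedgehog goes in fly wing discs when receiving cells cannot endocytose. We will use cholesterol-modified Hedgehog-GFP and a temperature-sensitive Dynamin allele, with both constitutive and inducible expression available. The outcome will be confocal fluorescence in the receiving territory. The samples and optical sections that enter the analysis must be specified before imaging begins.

The primary analysis will use discs in which expression and the block begin together. Larvae carrying Gal80ts and shibire-ts1 will move from 18°C to 32°C for 8 or 24 hours, with producing cells fluorescently marked and rescued by wild-type Dynamin. Uninduced and unblocked discs will serve as controls. We will score puncta and membrane signal separately in sections about 0.5 µm apart, spanning the epithelium.

Constitutive discs will not define the sampling depth. When blocked for eight hours, they accumulate signal on basal membranes as well as in puncta, whereas protein induced with the block is mostly punctate and shows no visible basal accumulation. A basal window would therefore underestimate arrival. That holds whether the accumulation represents protein already present or new protein also gets there below our detection limit, since the higher puncta are excluded in both cases.

A secondary analysis will compare basal membrane intensity in several discs per scheme, matched for block duration and microscope settings. The primary endpoint will be receiving-cell signal across the whole induced stack, with display planes selected afterward.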